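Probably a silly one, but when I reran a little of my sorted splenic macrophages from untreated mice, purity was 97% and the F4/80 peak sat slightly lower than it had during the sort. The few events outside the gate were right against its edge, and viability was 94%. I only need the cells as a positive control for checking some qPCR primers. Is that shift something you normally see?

Yes, a small drop in fluorescence on reanalysis is normal. The fluorophore can bleach a little on its first pass through the lasers, and some antibody dissociates or is internalised while the cells wait. Cells that were just inside the gate can also land just outside it through ordinary measurement variation. That fits your stray events hugging the edge, whereas real contaminants would usually sit well away, with the negative cells.

At 97% purity and 94% viability, you have a good sort that is more than adequate for checking primers, so go ahead. If the cells are not already lysed, pellet them at about 400 g for five minutes, add your RNA lysis buffer, and either extract or freeze at −80 °C. Spleen is rich in RNases, so do this promptly, and include the reducing agent if your kit calls for one.

For the primer check, run a five-point, fivefold cDNA dilution series with no-template and no-RT controls. Look for a single melt peak and an efficiency of about 90 to 110%. Adgre1 or Csf1r is a handy check on the cDNA itself. If a primer pair for an inducible gene such as Nos2 or Il6 gives little signal, try cDNA from LPS-stimulated macrophages before blaming the primers, since resting cells barely express those genes.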